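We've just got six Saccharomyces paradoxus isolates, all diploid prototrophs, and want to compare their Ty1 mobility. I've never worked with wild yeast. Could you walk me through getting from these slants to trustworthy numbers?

I'd put the same Ty1his3AI reporter into all six and measure His+ rates by fluctuation test. Allow about two months, mostly for strain construction.

- Streak on YPD at 25°C, pick single colonies and freeze in 15% glycerol. Confirm the species by ITS sequencing, and check drug sensitivity and clumping.
- Delete both copies of HIS3 and URA3 using a drug-selectable Cas9 plasmid, with guides and donors designed from S. paradoxus sequence. Remove the whole HIS3 coding region to prevent recombination with the reporter. Lithium acetate usually works, but try a 37°C heat shock if survival is poor.
- Verify the deletions by PCR, lose the Cas9 plasmid, and introduce a URA3 centromeric plasmid carrying Ty1his3AI under its own promoter. Keep three transformants per isolate.
- Grow starters at 30°C to limit early transposition. Inoculate 12 cultures per isolate at about 1,000 cells per mL in 2 mL of SC without uracil, then grow at 20°C. Include a known active lab strain and empty-vector controls.
- Harvest in mid-exponential phase after matched doublings, timing each isolate from a pilot growth curve. Saturation can lower apparent rates severalfold, and not necessarily equally. If events are scarce, use larger cultures.
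- Plate washed cells immediately on SC without histidine, using a pilot to choose volumes, and dilutions on SC without uracil. Avoid outgrowth, even at 30°C, as the His+ fraction can fall with each doubling. Count after three to four days at 30°C. Disperse clumps with EDTA or brief sonication first, since they distort counts.
- Estimate rates and confidence intervals with rSalvador, correcting for the fraction plated, and repeat on three days. Report them as apparent rates, with harvest phase and doublings, and give upper limits for isolates giving no colonies. The effect of phase may differ in wild strains, so confirm key differences at a second harvest density.

This compares how well each host supports one element. To study their own elements, tag a native copy from each instead. A galactose-driven reporter helps if rates are undetectable, though overexpression can mask host differences. If Cas9 editing struggles, delete HO with a drug marker, sporulate and work in haploids.

Keep ploidy and mating type matched, because ordinary diploids repress Ty1. I'd also sequence the isolates early, since resident Ty1 copy number varies widely and may explain much of your ranking.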